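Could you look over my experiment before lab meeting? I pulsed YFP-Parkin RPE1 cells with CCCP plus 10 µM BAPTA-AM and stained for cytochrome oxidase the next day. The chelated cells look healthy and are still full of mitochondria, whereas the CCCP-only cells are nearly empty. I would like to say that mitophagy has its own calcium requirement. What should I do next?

That claim could mistake a general autophagy shutdown for a mitophagy defect, since 10 µM BAPTA-AM can stop the shared degradation pathway. Repeat with vehicle, 2.5, 5 and 10 µM, with and without CCCP. Add bafilomycin A1 (200 nM, about 2 h) to half the wells and blot. Flux is loading-normalized LC3-II with bafilomycin minus LC3-II without. Score mitochondria only where flux resembles vehicle. Expect a weaker but interpretable block around 5 µM, and confirm that window yourself. If clearance falls only when flux does, withhold the claim.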